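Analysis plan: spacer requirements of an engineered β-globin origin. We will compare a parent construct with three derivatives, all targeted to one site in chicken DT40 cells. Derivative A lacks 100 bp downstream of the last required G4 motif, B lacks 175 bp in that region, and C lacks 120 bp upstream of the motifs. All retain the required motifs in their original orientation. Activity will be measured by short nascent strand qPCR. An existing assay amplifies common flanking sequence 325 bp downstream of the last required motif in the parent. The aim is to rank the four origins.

The nascent strand signal from a shortened β-globin origin in DT40 cells depends on how far the amplicon lies from the G4 motifs. It is roughly twice as high about 150 bp downstream of the last required motif as it is a little under 200 bp beyond that point. Using the existing assay throughout would mix measuring position with origin strength and could put B first for the wrong reason.

Distances will be taken from each edited sequence, running 3′ along the G-rich strand from the last required G4 to the amplicon, with identical landmarks. Only DNA deleted within that interval will be subtracted. The existing amplicon thus lies at 325 bp in the parent, 225 bp in A, 150 bp in B and 325 bp in C.

The primary comparison will be made at a matched distance, which removes most of the apparent gain from closer spacing. The parent and C will keep the existing assay. A will receive an amplicon about 100 bp further into the flank, and B one about 175 bp further, placing every measurement near 325 bp. The actual distances will be reported beside the enrichments.

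Every primer pair will be calibrated on genomic DNA from the corresponding cell line before nascent strands are quantified, because differences in efficiency could resemble differences due to position.

The existing assay will also be run on the same preparations of A and B as their new assays. A gap exceeding replicate scatter will indicate that amplicon choice affects that derivative's comparison. No reading will be rescaled by a twofold factor.

This design assumes that initiation keeps its position relative to the motifs. Constructs with a G4 switched to the other strand can violate that assumption and fall outside this plan. The four origins will be ranked on their calibrated, distance-matched values.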